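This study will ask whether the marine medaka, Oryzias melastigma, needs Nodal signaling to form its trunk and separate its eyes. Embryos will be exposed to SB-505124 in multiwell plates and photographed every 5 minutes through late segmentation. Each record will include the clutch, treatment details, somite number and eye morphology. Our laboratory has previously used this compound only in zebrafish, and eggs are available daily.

**Rationale.** We will establish when to treat before estimating any effect. Japanese medaka disintegrate when dosed before the blastula stage, whereas 7.5 µM added to blastulae yields somite loss, severe neural defects and frequent cyclopia. A dose series started entirely during cleavage, as for zebrafish, could therefore miss every usable condition. The evidence comes from one strain, and the restriction has not been established in our species.

**Pilot design.** We will cross cleavage, early blastula and late blastula starts with 0, 3.75, 7.5 and 15 µM. Stages will be assigned by morphology, solvent will be matched, and exposure will be continuous.

**Outcomes.** Survival will be intact embryos divided by embryos treated. Defect frequency will be affected embryos divided by intact embryos, assessed at late segmentation. Disintegration will never count as a Nodal phenotype.

**Decision rule.** The main experiment will use a starting stage that preserves survival and the lowest concentration producing consistent defects. Losses confined to drug wells will prompt a review of timing first. Weak defects among survivors will prompt a dose adjustment.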